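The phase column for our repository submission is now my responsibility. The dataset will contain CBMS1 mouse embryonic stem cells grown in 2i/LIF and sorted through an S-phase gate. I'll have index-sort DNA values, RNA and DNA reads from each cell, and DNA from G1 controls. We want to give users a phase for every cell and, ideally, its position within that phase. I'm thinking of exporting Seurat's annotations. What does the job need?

A straight export would mislead anyone downloading this. When DNA-verified S-phase CBMS1 cells are scored by themselves, Seurat names most of them G1. Its few S labels fall in early S and its few G2/M labels in late S. Users filtering on that column would lose most of our replicating cells, so phase has to rest on DNA.

First, I'll map the default human gene symbols to our mouse genes and run the usual scoring. I'll read G1 as meaning that both scores are negative, since no G1 markers are involved.

Second, I'll plot the labels against index-sort DNA content. Frequent G1 calls in clearly mid-S cells will tell me we're affected, and my first move will be to try assigning phase from those recorded values. Such labels alone are no reason to drop wells or fault the sort.

Third, I'll work out position within S. With about four million DNA reads per cell, I can call replicated regions in 40–80 kb bins by copy number against the G1 controls, leaving out X and any abnormal chromosomes. For cells 10–90% replicated, I'll fit each gene's log expression against percentage replication using a generalized additive model, and take markers at a false discovery rate of 0.01.

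Fourth, I'll validate those markers in independent mouse embryonic stem cell data, looking for Plk1 to rise along the trajectory.

Is all this sure to work? I can rely on a partly replicated genome as evidence of S-phase, and the fitting is a workable way to order cells within S. Mapping symbols is necessary housekeeping, but I can't count on it to repair the calls. Nor is it established that the derived markers correct phase labels, so I'll use them only for ordering.

I will deposit the DNA-based phase as the main annotation, with percentage replication beside it and a description of how both were obtained.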